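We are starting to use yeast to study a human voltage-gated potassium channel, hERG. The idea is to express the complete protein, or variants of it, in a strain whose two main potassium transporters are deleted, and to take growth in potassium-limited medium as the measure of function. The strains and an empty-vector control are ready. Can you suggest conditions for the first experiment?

Growth in this assay arises when the channel admits enough potassium to cover the host's shortfall. hERG supplies little, so it helps only when the cells can almost grow unaided. At the customary 1 mM or less, active and inactive channels both fail. Expect rescue around 5–10 mM KCl, with 7.5 mM as a first choice. Findings vary across labs, so compare unmutated hERG with empty vector from 0 to 100 mM, sampling closely between 2 and 20 mM. Test variants just below where empty vector begins growing, at the clearest reproducible separation.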